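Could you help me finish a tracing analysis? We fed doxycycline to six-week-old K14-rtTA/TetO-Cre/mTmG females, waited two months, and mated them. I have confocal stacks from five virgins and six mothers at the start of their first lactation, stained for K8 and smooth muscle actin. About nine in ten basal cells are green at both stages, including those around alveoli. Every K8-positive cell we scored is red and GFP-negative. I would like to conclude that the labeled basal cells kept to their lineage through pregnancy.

Your reading is sound. The concern with this driver arises when small green luminal clones appear after pregnancy. It can label luminal cells without doxycycline during that period, so such clones suggest basal origin only if they exceed the background in matched, never-induced mice. Your scored luminal cells are all GFP-negative. Leak adds label and cannot turn a green descendant red again, so you have no luminal signal to correct, and leak cannot have concealed conversion.

I would go ahead with the standard analysis.

1. Confirm that your sampling covers the gland. Use systematically spaced fields near to and far from the nipple, and tabulate ducts and alveoli separately.
2. Assign cell identities in individual optical sections. Green myoepithelial processes wrap around alveoli and can appear to overlap luminal cells in projections.
3. Calculate the GFP-positive fraction of basal cells for each mouse. Plot virgins and mothers side by side, and give the difference with a confidence interval, using mice as replicates. Your high labeling efficiency means that you have followed most of the basal population.
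4. Report the number of luminal cells examined and the amount of epithelium surveyed in each animal alongside the zero count. These show how rare a contribution you could have detected. Avoid treating neighboring cells as independent observations, because many are clonal relatives.
5. Show representative ducts and alveoli with the channels separated, so that readers can see the green basal layer around the red luminal layer.

You can then write that labeled basal cells remained basal and made no detectable contribution to the luminal lineage through the first pregnancy. Keep the claim to the cells and conditions you examined. It does not exclude very rare events or a contribution from the unlabeled basal minority, and basal cells can behave differently after transplantation or luminal ablation.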